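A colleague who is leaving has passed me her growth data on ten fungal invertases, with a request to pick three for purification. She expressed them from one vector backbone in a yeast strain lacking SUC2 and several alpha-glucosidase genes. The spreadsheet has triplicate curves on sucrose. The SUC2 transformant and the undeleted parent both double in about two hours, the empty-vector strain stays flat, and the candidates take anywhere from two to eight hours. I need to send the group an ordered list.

With a handed-down strain carrying several deletions, my one worry would be that construction had left it sick for some unrelated reason. In that case the native gene would fail to bring it anywhere near wild type, and all reasonably active invertases would settle at the same slow rate. Her spreadsheet already answers this. Growth rate is ln(2) divided by doubling time, so two hours for both the SUC2 rescue and the parent means a recovery of about one. The background is not holding growth down, and the wide range among candidates shows that the assay discriminates. I'll use this host and these data as they are.

I'll begin by subtracting blanks and finding the exponential interval in each well, leaving out the lag and the approach to saturation. Over that interval I'll regress ln(OD) on time to get µ. Each well gets its own fit, so that I can calculate a mean and standard deviation for every gene.

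Next I'll express each mean as µ(candidate)/µ(SUC2) and sort from highest to lowest. The flat empty-vector curves tell me that growth depends on the introduced gene. Where neighbours differ by no more than their replicates do, I'll mark them as tied.

The top three go forward for purification. If there is a tie for third place, a direct invertase assay can settle it. That would be especially useful among candidates that match the parent, because cells that already have enough sugar cannot show me any further activity by growing faster.

In my message I'll include all three controls and explain that the order reflects expression and secretion from this vector as well as catalysis. The purified proteins will tell us about the kinetics. I can do the fits and send the list this afternoon.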